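Attach something to a protein and you may change what it touches.

A small tag on a bacterial resistance protein can preserve protection against one antibiotic while weakening it against a close relative. The tagged end contacts the ribosome, which may explain the damage, though why the drugs differ is unknown.

Similarly, an antibody chosen to find particular immune cells can stain others once a short peptide is coupled to it, because the peptide binds cells itself. In both cases, good behaviour in one combination fails to carry over to the next.

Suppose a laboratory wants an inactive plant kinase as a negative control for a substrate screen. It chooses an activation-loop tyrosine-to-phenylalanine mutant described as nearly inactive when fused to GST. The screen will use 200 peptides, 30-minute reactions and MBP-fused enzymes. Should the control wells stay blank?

Here too, a property is being borrowed across combinations. The purification tag is the attachment, and the mutation, like the second antibiotic, may expose its influence. The wells could light up, and real substrates be discarded as background.

Such a mutant can indeed be almost silent with GST and active with MBP, even though wild type works with either. The reason is unsettled, and there is no known binding to block, as there is with the antibody. The laboratory should compare mutant, wild type and a catalytic-site dead control under both tags, ideally also untagged, at equal molarity. Extra wells would only repeat one construct's answer. Unless the mutant stays at background throughout, the tyrosine cannot be called required, and the screen should use the catalytic-site control.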